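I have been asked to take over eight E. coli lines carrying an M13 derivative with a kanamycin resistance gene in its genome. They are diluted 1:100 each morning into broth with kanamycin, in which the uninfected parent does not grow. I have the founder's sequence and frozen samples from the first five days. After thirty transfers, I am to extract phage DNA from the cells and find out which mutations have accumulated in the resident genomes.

The usual approach is to dilute each culture into fresh medium and add nothing else, and its flaw is that a chronic phage can drop out unnoticed. That happens when the phage is unselected, so that daughters which fail to inherit it keep multiplying. Selecting for the receptor plasmid does not stop them. In that case I would add about 1% uninfected ancestor at each transfer.

Here, though, the resistance gene is on the phage genome itself, and kanamycin is in every tube. A daughter that loses the genome also loses the source of its resistance, so its descendants cannot take over. I have no reason to supply fresh hosts.

I will carry on with the plain 1:100 transfers, freeze samples regularly, and confirm that each batch of medium stops the uninfected parent. At transfer thirty, I will pellet the cells, miniprep the double-stranded phage DNA, sequence it and compare it with the founder. Selection does not guarantee that virions are still made, but my question concerns the genomes inside the cells.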